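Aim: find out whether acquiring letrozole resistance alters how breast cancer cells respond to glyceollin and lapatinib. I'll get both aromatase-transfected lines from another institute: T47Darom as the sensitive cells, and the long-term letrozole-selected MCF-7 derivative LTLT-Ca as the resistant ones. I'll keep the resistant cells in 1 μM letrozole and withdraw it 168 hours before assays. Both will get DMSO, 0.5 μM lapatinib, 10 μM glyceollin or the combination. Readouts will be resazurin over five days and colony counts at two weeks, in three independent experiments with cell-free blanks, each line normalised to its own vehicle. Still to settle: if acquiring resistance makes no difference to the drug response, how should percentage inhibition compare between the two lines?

There is no reason to expect equal percentage inhibition, even if resistance changes nothing. Either line could be the more sensitive, so this pair cannot answer the question.

T47Darom comes from T47D, whereas LTLT-Ca comes from MCF-7, so they originate from different patients. They differ in p53 status, hormone receptor levels and growth rate, and were transfected separately. Any of these could shift the response to glyceollin or lapatinib. Normalising to vehicle corrects for starting signal and untreated growth, but leaves intrinsic drug sensitivity in the comparison. Three experiments would only measure that confounded difference more precisely, and similar responses could equally conceal a real effect of resistance.

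I wondered whether donated lines might have been misidentified or overgrown. STR profiling on arrival is worthwhile, but it cannot rescue this design, because unrelated origins are certain even if both labels are correct.

I'll request MCF-7Ca, the aromatase-transfected parent of LTLT-Ca, ideally with a passage-matched culture kept without letrozole, and confirm that the two differ in letrozole sensitivity. I'll keep the 168-hour withdrawal, four treatments and both readouts, assay in the same medium, and record day-zero signal to allow for growth rate. In that matched pair, no effect of resistance predicts similar growth-corrected inhibition, which I'll assess with a line-by-treatment interaction. T47Darom can serve as a separate sensitive model, or be paired with its own resistant derivative.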